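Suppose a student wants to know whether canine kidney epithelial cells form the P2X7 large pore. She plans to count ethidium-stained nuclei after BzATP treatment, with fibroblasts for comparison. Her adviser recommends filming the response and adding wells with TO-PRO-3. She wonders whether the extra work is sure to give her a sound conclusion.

**What would her original count miss?**

It would miss any delay or failure to admit larger dyes. Human corneal HCLE monolayers match fibroblast ethidium counts despite later onset and undetectable TO-PRO-3. Her kidney cells need their own test.

**Will the advice work?**

Yes, it reveals whether dyes and onset times differ. It won't explain a mismatch.

**What should she do?**

She should film each dye separately in both cell types, with vehicle and antagonist controls, scoring attached cells. Antagonist-sensitive entry of both dyes in both supports the pore. If only ethidium enters hers, she should report that without ruling either way.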